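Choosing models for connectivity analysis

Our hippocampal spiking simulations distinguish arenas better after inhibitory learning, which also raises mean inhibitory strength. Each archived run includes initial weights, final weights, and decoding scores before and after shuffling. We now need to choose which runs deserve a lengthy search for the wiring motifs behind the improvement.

1. Redraw weights from the initial distribution and scale inhibition to the trained inhibitory-to-excitatory charge ratio, with learning off. Balance alone may restore most of the gain.
2. Confirm comparable rates, irregularity, and correlations under identical inputs, because mismatched dynamics confound the comparison.
3. Refit decoders and prioritize runs that consistently beat this control on held-out trials. Ranking by shuffle losses misleads, since shuffling can leave cells under-inhibited.
4. Try more similar arenas before dismissing a run, because easy tasks can conceal useful wiring.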